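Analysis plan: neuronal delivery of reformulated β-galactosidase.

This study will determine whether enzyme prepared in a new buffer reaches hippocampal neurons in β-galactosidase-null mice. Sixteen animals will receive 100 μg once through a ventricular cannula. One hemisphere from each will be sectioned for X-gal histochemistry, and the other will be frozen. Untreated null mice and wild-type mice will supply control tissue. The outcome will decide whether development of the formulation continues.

A verdict based on next-day brains could reject a formulation that works. At that stage, activity is largely perivascular, and hippocampal neurons need around 48 hours to become positive. Neither fluid turnover nor uptake in cultured cells predicts this delay. We will therefore proceed as follows.

1. The primary endpoint will be neuronal staining at 48 hours in ten mice. The remaining six will be collected at 72 hours to allow for slower arrival. No animals will be taken earlier, since onset and distribution route are outside our aims.

2. Expected retention of internalized activity will be calculated as 2^(−t/H), with t the elapsed time and H the intracellular half-life. Borrowing H of about nine days from fibroblasts predicts roughly 86% and 79% at our two collections. These estimates justify waiting, but will not be used to correct scores, because the neuronal half-life may differ.

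3. Each animal will receive one score for neuronal layers, including CA3, and another for vessels. A positive neuronal call will require staining above untreated null background in the layers that stain in wild-type tissue.

4. Staining confined to vessels will be classed as inconclusive. It will prompt examination of a later collection before any change of dose or finding of failed uptake. An animal removed before 48 hours will not count as a delivery failure.

5. Frozen tissue will be immunoblotted. Enzyme that is mostly mature, about 20 kDa lighter than the injected precursor, will be taken as support for lysosomal delivery, without assignment to a cell type.

The schedule rests on limited qualitative evidence, and the 72-hour collection extends beyond it. We will report the two times separately and describe neither as the peak.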